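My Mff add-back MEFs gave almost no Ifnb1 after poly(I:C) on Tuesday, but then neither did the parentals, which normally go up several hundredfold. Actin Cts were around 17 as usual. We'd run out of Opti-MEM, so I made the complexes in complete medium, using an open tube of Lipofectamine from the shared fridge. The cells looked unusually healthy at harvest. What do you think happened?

Most likely the poly(I:C) never reached the cytosol, because you made the complexes in complete medium. Serum interferes with complex formation, and MEFs generally respond poorly to free poly(I:C). The healthy cells fit, since a good transfection usually causes some rounding and death. Your actin Cts argue that the RNA and cDNA are fine, and with the parentals failing too, this run says nothing about the add-back.

I'd consider these causes, in order:

1. Serum prevented the complexes from forming properly. Make them in Opti-MEM or plain DMEM without serum or antibiotics. Once formed, they can go onto cells in complete medium.
2. The shared Lipofectamine has gone off, perhaps from freezing or being left uncapped. Use a tube that has worked recently, and check that it's your usual formulation.
3. The poly(I:C) was degraded or left out. This is less likely unless you changed stocks, but thaw a fresh aliquot anyway.

Before repeating the whole experiment, run a small test on parentals. Compare serum-free complexes made with trusted Lipofectamine, serum-free complexes made with the shared tube, complete-medium complexes made with trusted Lipofectamine, and a lipid-only control. If both serum-free conditions work and the complete-medium one fails, you have your answer. If the shared tube fails without serum, replace it.

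Use your usual doses, or start with 0.5 µg poly(I:C) and 1 to 1.5 µl Lipofectamine 2000 per well of a 24-well plate. Dilute each in 25 to 50 µl, combine, wait 10 to 20 minutes, and add to cells at 70 to 80% confluence. Harvest at 6 hours, and put an old induced cDNA on the qPCR plate to check the Ifnb1 assay, which actin can't do.

If that cDNA amplifies but every new condition stays flat, try a new poly(I:C) lot and earlier-passage cells, and test for mycoplasma. Once it's working, keep your own tube of Lipofectamine at 4°C.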